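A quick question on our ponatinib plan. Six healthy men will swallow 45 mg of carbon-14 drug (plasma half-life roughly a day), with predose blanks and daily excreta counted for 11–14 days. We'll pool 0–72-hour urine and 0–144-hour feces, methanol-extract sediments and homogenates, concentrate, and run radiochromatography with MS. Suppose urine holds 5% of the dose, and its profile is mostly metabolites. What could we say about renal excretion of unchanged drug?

Let's start with the mass balance. Urine holds 5% of the dose over the whole collection, or about 2.25 mg of drug equivalents. That is our ceiling for unchanged drug in the collected urine, whatever the chromatogram shows. If most of the profile is metabolites, parent falls below about half of that.

Now we should ask whether stopping the urine pool at 72 hours hides much parent. With a half-life near a day, we cover about three half-lives, so roughly 85 to 90% of its urinary excretion should be complete. Radioactivity may trail on longer, but that tail is likely to be richer in metabolites, because parent can only enter urine while it remains in plasma. To overturn our reading, the late urine would have to carry much of the label and be mostly parent, which fits poorly with that half-life. The daily counts will show exactly what share the pool covers, and even an all-parent tail cannot break the 5% ceiling.

We might also lose parent selectively during preparation, since a lipophilic drug can stick to sediment or containers. Extracting the sediment with methanol addresses much of that, and counting before and after extraction and concentration would reveal a substantial loss. Again, this could shift the proportions in the profile, but not the total counted beforehand.

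So we can say that renal excretion of unchanged ponatinib is a minor route in these healthy men, accounting for less than roughly 2.5% of the oral dose, and much less if the parent peak is small. We get the estimate by multiplying the parent's share of the radiochromatogram by the percentage of dose in the 0–72-hour pool, adding roughly 15% of that value if we want to allow for the tail. We should report it as a fraction of the administered dose, since we have not measured absolute bioavailability.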